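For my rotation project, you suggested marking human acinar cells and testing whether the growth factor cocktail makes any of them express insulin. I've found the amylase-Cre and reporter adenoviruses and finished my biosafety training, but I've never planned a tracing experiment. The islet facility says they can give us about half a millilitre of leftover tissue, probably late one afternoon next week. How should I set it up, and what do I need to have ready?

Infect the evening the tissue arrives, overnight at 4°C. Amylase promoter activity fades quickly at 37°C, while cold preserves it and still allows adenoviral transduction. Beforehand, confirm tissue approvals and have titred viruses, fridge space approved for virus, cocktail, low-attachment plates, medium with soybean trypsin inhibitor, fixative and antibodies ready.

Wash the tissue, fix some as a baseline, and infect small clusters in cold serum-free medium, starting around 100 infectious units per cell for each virus. Dissociate an aliquot to estimate cell numbers. Include reporter alone for leakiness, CMV-Cre plus reporter as a positive control, and a well infected at 37°C to check that cold helps your prep.

Wash next morning and move to 37°C in medium with 5% serum, since the label only appears after warming. At 48 to 72 hours, check that labelled cells are acinar and insulin-negative, since leftover tissue contains beta cells. Then run cocktail against vehicle in triplicate, with matched cold exposure, for about a week, and score labelled cells by confocal for C-peptide, because cells can take up insulin from the medium.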